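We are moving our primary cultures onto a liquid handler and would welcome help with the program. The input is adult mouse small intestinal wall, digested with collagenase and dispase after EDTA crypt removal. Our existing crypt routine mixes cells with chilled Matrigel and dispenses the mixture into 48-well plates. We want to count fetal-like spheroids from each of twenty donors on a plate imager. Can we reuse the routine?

Write a separate routine, because dispensing these cells in gel is likely to leave about two thirds of donors without spheroids. Dispense Matrigel alone and let it set. Add the cells in liquid EGF/Noggin/R-spondin medium, then program a one-hour hold at 37°C in 5% CO2 so they attach. Aspirate slowly, clear of the surface, overlay with Matrigel, and add medium once it has set. Nearly every donor should then yield. The evidence is from one laboratory, so run a few digests through both routines before committing all twenty.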